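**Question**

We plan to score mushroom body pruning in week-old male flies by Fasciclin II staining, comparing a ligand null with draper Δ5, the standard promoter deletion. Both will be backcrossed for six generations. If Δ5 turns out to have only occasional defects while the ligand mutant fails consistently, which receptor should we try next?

**Best answer**

You are equating suppressed transcription with absent product. Suppression usually has a floor, which may be high enough to do the job. Bacterial T7 promoters, for instance, keep expressing under saturating repressor, so models that omit the leak overstate repression. Your floor is leftover Draper, and the pruning it supports would masquerade as redundancy.

Try Draper again, properly removed. Δ5 retains protein and leaves most mushroom bodies normal, but a coding null affects them all, as ligand loss does. Obtain one and check it on a pupal brain blot, remembering that a C-terminal antibody misses N-terminal fragments. Score it with Δ5, wild type and your ligand null. Turn to other receptors only if it still falls short.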